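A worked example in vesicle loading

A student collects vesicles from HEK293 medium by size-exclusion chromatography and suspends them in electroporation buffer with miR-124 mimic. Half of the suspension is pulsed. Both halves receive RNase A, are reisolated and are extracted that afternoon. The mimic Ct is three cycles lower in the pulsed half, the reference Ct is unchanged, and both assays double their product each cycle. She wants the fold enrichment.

Reporting a threefold gain would mistake cycles for amounts. Ct is logarithmic, so the difference must be converted, after considering whether the unpulsed half is a fair baseline.

That baseline becomes troublesome when vesicles are electroporated on antibody-coated beads. Mimic clings to the beads, partly resists RNase A and pushes the ratio toward one, which is why such beads are blocked beforehand with poly(A). These vesicles, however, were purified by chromatography and pulsed in suspension. No capture beads met the mimic, so there are none to block. Carrier should be left out, as it can reduce measured loading in free vesicles.

The ordinary calculation applies. With ΔCt defined as unpulsed minus pulsed, and E as the amplification factor per cycle,

Enrichment = E_cargo^ΔCt_cargo / E_reference^ΔCt_reference = 2³/2⁰ = 8.

The student can report eightfold enrichment of RNase-resistant mimic. As in any electroporation experiment, a claim that the RNA lies inside vesicles also calls for a detergent-plus-nuclease control, because pulses can generate aggregates that resist digestion.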